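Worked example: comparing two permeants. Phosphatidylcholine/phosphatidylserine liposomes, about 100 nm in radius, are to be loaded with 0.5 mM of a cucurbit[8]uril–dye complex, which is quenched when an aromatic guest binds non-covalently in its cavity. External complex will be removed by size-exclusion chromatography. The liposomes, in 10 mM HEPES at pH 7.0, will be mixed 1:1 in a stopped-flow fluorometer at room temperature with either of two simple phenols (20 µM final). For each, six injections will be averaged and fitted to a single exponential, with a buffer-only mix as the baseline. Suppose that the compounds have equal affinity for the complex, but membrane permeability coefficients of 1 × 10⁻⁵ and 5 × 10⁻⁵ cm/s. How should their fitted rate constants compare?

For an empty sphere, the equilibration rate is 3P/r, which at a radius of 100 nm gives 3 and 15 s⁻¹. The question is whether anything in your system treats the two phenols differently or imposes a common speed limit.

The receptor could impose one if it bound slowly. At 0.5 mM, it would need an association rate constant as low as roughly 3 × 10⁴ M⁻¹ s⁻¹ to be as slow as the faster membrane exchange. Small aromatic guests typically enter cucurbit[8]uril complexes at roughly 10⁶ to 10⁸ M⁻¹ s⁻¹, giving capture in a couple of milliseconds or less. Sensor kinetics should therefore not compress the ratio appreciably, and neither should a millisecond dead time.

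Besides reporting, the receptor also acts as a sink. Incoming phenol must fill it as well as the internal water, which slows equilibration by roughly one plus the association constant times the free receptor concentration. For an illustrative constant of 10⁴ M⁻¹, that is about fivefold. It can also make the traces imperfectly exponential. However, with equal affinity, loading and phenol concentration, both traces have the same shape and differ only in timescale.

The remaining ingredients should do little. HEPES at pH 7 leaves simple phenols neutral, so the phosphatidylserine charge hardly matters, and 20 µM is too little to disturb the bilayer or create meaningful osmotic stress. Size exclusion removes the external receptor that would give an instantaneous quench, and your buffer-only mix reveals any mixing or bleaching artefact.

You should find that the more permeable phenol has a fitted rate constant about five times larger, provided that you use the same liposome batch and fit each trace over a comparable extent of reaction. Both constants will probably be well below 3 and 15 s⁻¹, so correct for receptor binding before converting them to absolute permeabilities.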